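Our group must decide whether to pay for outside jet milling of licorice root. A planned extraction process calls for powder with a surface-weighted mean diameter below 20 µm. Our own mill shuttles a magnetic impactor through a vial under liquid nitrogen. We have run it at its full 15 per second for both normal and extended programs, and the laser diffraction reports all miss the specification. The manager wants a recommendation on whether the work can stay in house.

The decision depends on the smallest size your mill can reach, and reports from a single rate cannot establish it.

Consider how a size plateau forms. Particles break until the survivors withstand the blows being delivered, so the plateau reflects blow strength. That strength depends on the impactor's speed on arrival. At a high rate, the field may reverse in mid-stroke and slow it. Additional minutes would then supply only more weak blows, while possibly packing fines together. A middle rate can thus give roughly half the diameter obtained at full rate, which could change your recommendation.

Find the attainable size as follows.

1. Fill vials with the load you would use in production. Program 5 minutes of precooling and four 3-minute cycles separated by 1-minute cooling periods.
2. Run 10 per second first, then 8, 12 and 15, each with fresh root. This step matters most. Use small increments around the leader, because being off by two can increase size by about half.
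3. Calculate D[3,2] = 1/Σ(vᵢ/dᵢ) from each report, with vᵢ the volume fraction at diameter dᵢ. Prefer the lowest value, and inspect the 90th-percentile diameter, D90, for leftover coarse pieces.
4. Keeping the winning rate, vary the four cycles from 1 to 5 minutes each. Adopt the shortest length beyond which size stops improving.
5. Mill new loads at that rate and on either side to verify the ranking.

Keep the work in house if those loads consistently fall below 20 µm and the throughput suits you. Otherwise, you have sound grounds for outsourcing. Roasting at 180 °C for 15 minutes can reduce size further, but it alters solubility and composition, so omit it if you want a native extract.

Support for this rate effect is limited to one root and one mill, and its cause is unconfirmed. Base the budget on your own comparison, and redo it if the material, vial or load changes.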